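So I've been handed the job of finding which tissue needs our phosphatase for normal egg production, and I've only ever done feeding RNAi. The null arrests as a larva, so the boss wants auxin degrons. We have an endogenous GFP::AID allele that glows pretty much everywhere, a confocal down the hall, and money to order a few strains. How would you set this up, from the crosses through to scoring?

I'd cross your allele to a small panel of tissue-specific TIR1 strains and start auxin at L4, bypassing the larval arrest. The protein is degraded only where TIR1 is expressed. From the CGC, order germline (sun-1p or mex-5p), nominally pan-somatic (eft-3p) and intestinal (ges-1p) drivers. Test these first, then add hypodermis, muscle, neurons, or sheath and spermatheca as needed.

Check each insertion's chromosome, since linkage to your gene means screening for recombinants. Cross TIR1 males to your tagged hermaphrodites, pick F1s carrying the TIR1 fluorescence, and single about 48 F2s. One in 16 will be doubly homozygous if the loci are unlinked. Confirm both by PCR and freeze the lines. Allow about three weeks.

Add IAA to cooled NGM at 1 mM from a 400 mM ethanol stock, and pour 0.25% ethanol controls. Store plates cold and dark, use them within a month, and seed with concentrated OP50. Water-soluble K-NAA at 1 mM is a good alternative.

Before scoring, image each line without auxin and after about 4 and 24 hours on it. GFP should vanish from the target tissue and persist elsewhere. Gut granules autofluoresce, so image untagged worms alongside. The eft-3p driver can also deplete in the germline, making a germline requirement look somatic. This doesn't happen in every setup, so measure germ cell GFP against the tag-only parent, including at the end of the assay.

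Single 12 to 15 mid-L4s per condition at 20°C, transfer daily for four days, and count eggs, unfertilized oocytes and hatched larvae, blind, in three independent runs. Test each line with and without auxin, plus the tag-only and TIR1-only parents. Look at day one adult gonads by DIC to distinguish poor oocyte production from failed ovulation or egg retention. Starting auxin in young adults helps exclude sperm and late developmental defects. A defect with the germline driver shows a germline role. Call a requirement somatic only if a somatic driver gives the defect with germline GFP preserved.

If a line is sick without auxin, switch to TIR1(F79G) with 1 to 5 µM 5-Ph-IAA, which works with your existing tag. If no single tissue reproduces the defect, try 4 mM IAA for any residual GFP, then combine drivers.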